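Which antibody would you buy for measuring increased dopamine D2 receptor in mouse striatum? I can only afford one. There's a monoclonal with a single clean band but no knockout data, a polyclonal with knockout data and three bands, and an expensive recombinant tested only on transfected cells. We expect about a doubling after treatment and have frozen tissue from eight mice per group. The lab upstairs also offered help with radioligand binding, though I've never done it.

I'd take up the offer of radioligand binding and hold on to the money. D2 antibodies are notoriously unreliable, while binding is well established in striatum, works on frozen tissue and gives you receptor density directly. Eight mice per group should be ample for a doubling.

Ask the lab upstairs about saturation binding on washed membranes with tritiated raclopride. A typical setup uses six to eight concentrations from about 0.1 to 20 nM, 30 to 50 µg of protein per tube and an hour at room temperature, with 10 µM sulpiride defining nonspecific binding. Fit Bmax and Kd for each mouse, processing both groups together. Raclopride also binds D3, but that contributes little in dorsal striatum. Tritiated spiperone is a good alternative if they already use it, with ketanserin added to block serotonin 5-HT2 sites.

Practise on spare tissue first, because one mouse's striata give limited material. If you're short, establish Kd in pooled membranes from each group and measure individuals at one near-saturating concentration. If your treatment itself binds D2, wash the membranes thoroughly, since leftover drug can hide an increase. Autoradiography is the better option if you have intact frozen brains and want regional detail. Ask now about radiation training and ligand cost, which can exceed that of an antibody.

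If binding falls through or you need a western, buy the polyclonal, provided its knockout data come from mouse brain westerns and show which bands disappear. Three bands are workable if you measure and report each specific one separately, since a strong band can stay flat and hide a rise in a fainter one. That may not happen with D2, so check which bands respond in a few mice and confirm in the rest. A single clean band can be the wrong protein, and detecting overexpressed receptor says little about performance in tissue.

For that blot, use a membrane preparation, warm samples at 37°C instead of boiling, and normalize to total protein within a tested linear range. Run cerebellum alongside as a low-expression control, or knockout striatum if you can borrow some. Whichever method you use, dissect consistently, because stray cortex will dilute the signal.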